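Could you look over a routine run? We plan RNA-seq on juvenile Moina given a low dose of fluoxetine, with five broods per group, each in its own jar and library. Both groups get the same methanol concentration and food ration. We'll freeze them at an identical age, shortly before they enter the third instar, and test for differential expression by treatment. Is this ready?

Most people would ask about the solvent, but you have matched it. What remains unmatched is progress through a rapid developmental change. Equal ages can conceal unequal progress, and any difference between groups then gets credited to the exposure. Your animals will be approaching a molt, so if dosed broods trail, premolt genes will appear to be suppressed by the drug.

In the related Daphnia, broods of identical age and instar can separate into molt sub-stages, unevenly among treatments, with larger expression effects than predator cue. I would suspect this in Moina too, so amend the plan before running it.

Collect spare broods, and verify across one instar that the Daphnia premolt markers, kkv and nvd1, also rise before molting in your species. Read both in every library. If they reveal sub-stages, compare dosed and control replicates within them. Fit the remaining marker variation as a covariate, first checking that the groups overlap, since otherwise drug and phase cannot be separated.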